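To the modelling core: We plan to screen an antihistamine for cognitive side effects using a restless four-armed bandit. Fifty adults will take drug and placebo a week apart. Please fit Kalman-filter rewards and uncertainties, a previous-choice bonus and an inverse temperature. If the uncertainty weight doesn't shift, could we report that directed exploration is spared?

Your specification decides in advance that only one past choice invites repetition. Whatever a fit is told wrongly, it accommodates through the numbers it can still move. Crystallographers who model zinc where manganese sits can get a satisfactory structure, because the metals look alike and the fit can absorb the difference in the site's occupancy or apparent motion.

Here the number that gives way is the uncertainty weight. People return to choices from several trials back, and since those arms are well known, the returns look like uncertainty avoidance. A drug that weakened this perseveration would lift the estimate and could conceal a real loss of exploration. You might clear it wrongly.

A null needs a fuller control than the previous choice. We would use a decaying trace, starting at zero and updating every arm by H ← H + α(chosen − H), where chosen is 1 or 0. Both its weight and α should have drug shifts. We would also cross-validate Kalman uncertainty against the number of distinct alternatives tried since an arm's last use, which can fit as well or better. Claim sparing only if the trace models' intervals exclude a meaningful fall.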